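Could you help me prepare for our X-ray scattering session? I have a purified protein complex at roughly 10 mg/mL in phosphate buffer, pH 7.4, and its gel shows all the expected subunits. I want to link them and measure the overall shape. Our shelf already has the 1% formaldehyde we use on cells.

Switch to the cross-linker BS³ before treating any protein. Your cell fixative can clump purified complexes and disrupt their organisation in just 10 minutes, whereas 1-10 mM BS³ typically leaves their scattering intact for as long as an hour.

Add freshly dissolved reagent to 1 mM, wait 30 minutes, and stop with 20 mM Tris, pH 8. Should formaldehyde be unavoidable, limit it to 0.1% for 10-20 minutes and stop with 500 mM Tris. Few proteins have been checked, so measure an untreated portion and reject treatments that raise low-angle intensity.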